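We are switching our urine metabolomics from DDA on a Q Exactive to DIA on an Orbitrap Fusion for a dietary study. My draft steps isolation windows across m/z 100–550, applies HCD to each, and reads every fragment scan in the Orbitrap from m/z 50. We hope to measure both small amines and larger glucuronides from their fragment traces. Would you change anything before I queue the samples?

Yes, move the fragment scans' first mass to about 85. In DIA, as in DDA, the Fusion may poorly detect ions beyond approximately five times the start. Your inherited 50 would weaken fragments above 250, including many aglycones, while 85 reaches roughly 425. To retain lighter fragments, add and validate scans from 50 for windows below 250. This effect has not appeared consistently across labs, so first acquire a large glucuronide standard at 50, 70, 85 and 100, keeping energy and filling constant. Use the lowest start that preserves absolute heavy-fragment signal.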